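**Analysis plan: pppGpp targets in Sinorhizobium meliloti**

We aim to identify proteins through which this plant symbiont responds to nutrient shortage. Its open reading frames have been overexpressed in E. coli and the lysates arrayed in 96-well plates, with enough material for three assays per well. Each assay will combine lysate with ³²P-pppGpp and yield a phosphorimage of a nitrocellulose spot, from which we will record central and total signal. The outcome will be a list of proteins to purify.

Every well will be assayed both without competitor and with 100 µM unlabeled GTP before any hit is chosen or repeat performed. GTP-binding proteins also retain pppGpp and can inflate plate variation enough to conceal selective binders. Restricting competition to initial hits would leave those binders untested.

**Scoring.** Fraction bound will be (inner signal − inner area × outer-ring signal per area)/total signal. We will convert it to a Z-score using the mean and standard deviation of library wells from the same plate and condition.

**Selection.** A score above 2.5 in either condition will qualify. Hits that persist or emerge with GTP will be provisionally classed as selective, and those that disappear as probable binders of both nucleotides. Raw fractions will accompany all scores, since a narrower spread alone raises Z.

**Validation.** Because the benefit has little validation and the concentration is not optimized, a pilot must show that GTP lowers vector and GTPase signals while keeping a known selective binder distinct. Failing that, we will titrate GTP. Candidates will be confirmed by purified-protein binding curves and competition.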